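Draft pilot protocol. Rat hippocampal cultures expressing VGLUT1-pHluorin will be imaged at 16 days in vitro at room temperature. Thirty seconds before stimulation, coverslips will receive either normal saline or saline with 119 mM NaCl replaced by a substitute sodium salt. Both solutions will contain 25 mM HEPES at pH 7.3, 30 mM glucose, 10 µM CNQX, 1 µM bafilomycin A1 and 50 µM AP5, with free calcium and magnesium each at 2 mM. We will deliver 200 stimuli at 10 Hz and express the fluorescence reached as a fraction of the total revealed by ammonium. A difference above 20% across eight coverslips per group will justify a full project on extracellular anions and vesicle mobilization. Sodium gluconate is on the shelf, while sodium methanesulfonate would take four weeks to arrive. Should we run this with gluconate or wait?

The usual reason to distrust gluconate is that it binds calcium. At 119 mM it can substantially lower free calcium, and because release depends steeply on calcium, we could mistake chelation for an anion effect. But our protocol specifies free calcium and magnesium at 2 mM in both solutions. Provided we achieve that, which takes extra total calcium and magnesium in the gluconate saline, the main argument for waiting is already answered.

Could gluconate distort the readout instead? The reporter responds to pH, and both solutions have 25 mM HEPES at pH 7.3. Low chloride might alter vesicle reacidification, but bafilomycin blocks that step, so we are measuring cumulative first fusions. Normalizing to ammonium takes care of differences in expression. Sodium is unchanged, and exchanging one monovalent salt for another keeps osmolarity close. Thirty seconds of pretreatment and twenty of stimulation also limit slower changes in cell volume and internal pH, which either substitute could cause.

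Next we should ask whether the neurons receive the same effective stimulus. CNQX and AP5 block recurrent glutamatergic activity, but GABA-A receptors remain available. Removing most external chloride shifts their reversal potential positive, so GABA released during the train could depolarize cells and add spikes or make some fail. We don't know that this will happen, but it could resemble a change in mobilization. Methanesulfonate would shift the chloride gradient in much the same way, so the remedy is a receptor blocker, and waiting gains us nothing here.

Finally, a positive result might reflect gluconate itself as well as the loss of chloride. Any single substitute leaves that ambiguity, and comparing anions is a job for the full project. The pilot only needs to tell us whether there is an effect worth pursuing.

So we can be fairly confident in running it now with gluconate. We should add a GABA-A blocker such as gabazine to both solutions and, if the 2 mM free calcium was only calculated, confirm it with a calcium electrode before the first coverslip.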